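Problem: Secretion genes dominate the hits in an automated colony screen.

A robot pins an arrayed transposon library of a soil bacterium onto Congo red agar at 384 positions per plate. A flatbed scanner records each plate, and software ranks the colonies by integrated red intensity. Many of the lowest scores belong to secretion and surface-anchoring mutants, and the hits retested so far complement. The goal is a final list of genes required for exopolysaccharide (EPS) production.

Possible cause: The scanner reports less red whether a colony makes less EPS or simply grows badly. Routine Congo red concentrations can suppress envelope mutants, so the ranking may partly measure dye tolerance. Restoring the gene restores that tolerance, which means complemented hits remain ambiguous.

Remedy: Pin the array onto matching dye-free agar and score growth separately from color. Dividing intensity by area is insufficient, because colonies of equal width can differ in thickness and heavy inocula mask killing.

For every candidate you intend to list, plate tenfold dilutions on both media in triplicate. Calculate plating efficiency as viable count per mL with dye over viable count per mL without it, and compare this with the parent's value.

Then image separate calcofluor white and trypan blue plates. Try 50 and 20 µg/mL respectively, adjusting until strains grow comparably and an EPS-negative control is clearly fainter than the parent.

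Keep hits that stain weakly with both. Label those with poor survival but normal staining as dye sensitive, with no detectable EPS defect. How often this happens across species is unknown, so test envelope hits individually before discarding any.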